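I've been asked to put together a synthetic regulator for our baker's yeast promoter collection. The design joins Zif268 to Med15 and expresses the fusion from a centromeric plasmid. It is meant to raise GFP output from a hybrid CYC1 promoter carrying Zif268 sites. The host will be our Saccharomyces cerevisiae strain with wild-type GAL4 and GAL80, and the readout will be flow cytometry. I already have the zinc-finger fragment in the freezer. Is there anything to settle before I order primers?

Zif268 makes me pause, so I should check what it is attached to. The severe trouble in this yeast comes when it carries Tup1 or the Sin3 C-terminus. Those fusions can leave colonies too small to pick for over a week, most likely by silencing genes needed for growth at stray binding sites. For that kind of job I would use TetR.

Here the partner is Med15, an activator, and nothing in the construct is a corepressor. There is a separate caution that Zif268 fused to Med15 or Med3 can slow growth in gal80 deletion strains, but our host has GAL80 intact. Neither concern applies, and changing the binding domain would mean rebuilding a perfectly suitable promoter.

The ordinary procedure will do. I'll clone the fusion, transform the reporter strain with it and with empty vector, and pick several colonies of each. Then I'll subtract autofluorescence and divide the fusion's GFP signal by the control's to get fold activation. I'm keeping Zif268–Med15 and ordering the primers today.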